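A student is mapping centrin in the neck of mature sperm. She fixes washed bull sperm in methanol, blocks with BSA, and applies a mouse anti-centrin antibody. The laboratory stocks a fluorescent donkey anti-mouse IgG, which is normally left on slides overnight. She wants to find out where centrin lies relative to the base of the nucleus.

**Most people would reach for the stocked donkey secondary. Should she?**

Yes. She should apply it at its usual dilution, wash, counterstain DNA and image the neck. Conventional indirect immunofluorescence suits this sample and gives useful amplification for a small structure.

**When would that choice mislead someone studying sperm centrioles, and does that apply here?**

It misleads in mature Drosophila melanogaster sperm, where most donkey and goat IgG conjugates mark the nuclear base even if the primary is omitted. Nanobody or chicken IgY reagents are preferred there. Her cells come from a bull, however, and the behavior of fly sperm gives no grounds for abandoning IgG in another species.

**What does she need before interpreting a spot in the neck?**

She needs the controls that accompany any immunostaining. A parallel slide of the same sperm should receive no primary and be photographed at the same exposure, and the primary should be validated for bovine centrin. With those checks satisfied, she can treat reproducible neck staining as centrin and measure its distance from the nucleus.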